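Frozen shrimp digestive gland sheds its nuclei as it thaws in buffer. The detergent customarily added to free them can ruin them, probably because they are already exposed, and the poor harvest is easily blamed on too little treatment.

Porous polymer beads are made by dispersing an oily solution in water. A little more oil enlarges the pores, but more again shrinks them, possibly because slow hardening lets the pore-forming additive escape. In both crafts, going too far looks like not going far enough.

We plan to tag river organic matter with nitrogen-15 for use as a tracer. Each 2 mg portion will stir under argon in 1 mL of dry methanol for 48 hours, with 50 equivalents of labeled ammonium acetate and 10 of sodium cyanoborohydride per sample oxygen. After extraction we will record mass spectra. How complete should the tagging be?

The dose is generous, with nothing milder beside it, and a step driven past its best setting returns less product. The reagents correspond to the detergent or oil, and tagged molecules to intact nuclei or large pores. Only the pattern carries over, since the cause here is unknown, and unlike the detergent, these reagents cannot be omitted.

Expect weak tagging that invites a still larger dose. In river material, 50/10 equivalents gives about half the nitrogen-containing signal of 10/2, and little more than 2/0.4. Even the middle dose leaves the reaction incomplete.

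1. Calculate millimoles of oxygen as sample milligrams times oxygen mass fraction, divided by 16.
2. Add 10 equivalents of ammonium acetate, then 2 of cyanoborohydride after 30 minutes.
3. Run lower and higher doses and reagent-free controls alongside.
4. Evaporate, acidify in a fume hood because hydrogen cyanide can evolve, and extract.
5. Keep the dose at which nitrogen-containing signal and extracted nitrogen both peak.
6. For heavier tagging, stir for a week, accepting lower carbon recovery.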